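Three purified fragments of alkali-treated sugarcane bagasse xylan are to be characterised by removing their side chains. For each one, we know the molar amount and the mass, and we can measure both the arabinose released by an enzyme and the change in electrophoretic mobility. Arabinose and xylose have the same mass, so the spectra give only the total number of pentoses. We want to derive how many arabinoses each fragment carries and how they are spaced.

An arabinose appears as free sugar only if the enzyme can both reach its bond and cleave it. Linkage determines whether the bond is suitable, but access also depends on the surroundings. Arabinose or glucuronic acid on the next xylose can block GH62, possibly sterically, so effectively that ample enzyme and time do not compensate.

Classify each α-1,3-arabinose by its cap and its two neighbours. Per molecule, let I be the number that are uncapped and isolated, C the number that are uncapped with a substituted neighbour, and K the number capped by another sugar. Then:

Total arabinose = I + C + K

GH62 removes the first class, whereas GH51 can remove the first two. For exhaustive digests, the moles released per mole of fragment are:

R62 ≈ I

R51 ≈ I + C

It follows that C ≈ R51 − R62. Taking R62 as the total silently assumes that C and K are zero. A fragment with just two adjacent arabinoses would then be assigned none.

To obtain both terms, digest separate aliquots with each enzyme. Include a substrate with isolated arabinose, since inactive enzyme also gives zero. Score shifts against undigested material, because branching breaks the simple relation between mobility and sugar count.

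A shift with both enzymes suggests that I is positive. A shift with GH51 alone suggests that I is zero and C is positive. Neither digest measures K, so resistance to both leaves absent and capped arabinose unresolved. Apply a GH3 known to remove xylose caps and repeat, allowing that crowding might hinder GH3 as well. Finally, match the fully debranched product to its linear standard, and establish positions and linkages by tandem mass spectrometry or NMR.

These equations idealise limited qualitative evidence on which laboratories disagree. Verify them with your enzymes on known isolated and adjacent substitutions, and do not assume they cover polymers, doubly substituted xyloses, or acetylated or feruloylated fragments.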